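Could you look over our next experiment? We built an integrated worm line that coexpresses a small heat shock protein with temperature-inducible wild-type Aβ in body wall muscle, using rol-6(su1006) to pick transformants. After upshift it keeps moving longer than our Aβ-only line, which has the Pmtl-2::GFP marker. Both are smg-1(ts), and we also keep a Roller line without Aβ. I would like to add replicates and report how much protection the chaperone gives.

Change the reference before adding replicates. Roller strains paralyze later than intestinal GFP strains with the same Aβ construct, so you would expect a delay even if the chaperone did nothing. Your Aβ-free Roller cannot settle this, because it has no Aβ-induced paralysis to time.

Obtain a rol-6 line expressing wild-type Aβ alone in the same smg-1 background. Pilot it to find the onset, then shift synchronized third-stage larvae of both Roller lines from 16°C to 25°C together. Score every two hours, beginning 12 to 18 hours later as the pilot indicates. Use three populations per genotype, totaling over 100 worms, and do at least three runs.

Within each run, read the time to 50% paralysis and calculate T50(chaperone Roller) minus T50(reference Roller). Do not rescue the old data by subtracting a fixed marker delay. The evidence comes from a few strains in one laboratory, and the size may differ in yours.

Finally, blot for Aβ about 24 hours after upshift, summing monomer and oligomers and normalizing to loading, since weaker expression would also look protective.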